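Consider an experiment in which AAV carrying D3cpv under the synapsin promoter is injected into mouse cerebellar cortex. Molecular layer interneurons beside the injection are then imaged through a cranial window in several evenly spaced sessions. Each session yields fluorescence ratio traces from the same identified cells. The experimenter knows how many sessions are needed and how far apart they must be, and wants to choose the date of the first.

The telling detail is direct synapsin-driven expression in interneurons close to the injection. These cells become bright by days 3–4, then develop axonal blebs and die. They may remain usable only until about day 6, or day 12 with mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before virus). A three-week wait overshoots both.

Let injection be day 0 and let D be a conservative deadline, 5 without mannitol or 10 with it. With n sessions spaced s days apart, starting on day t, the last falls on t + (n − 1)s. This cannot exceed D, so

t ≤ D − (n − 1)s.

Recovery and expression also require t to be at least 3–4. Four sessions two days apart give t ≤ 4 with mannitol, which barely fits, and cannot fit without it. Habituation must therefore precede injection, with an earlier headplate surgery for lengthy training.

Evidence for D is thin. Check it with pilot stacks every two to three days from day 3, setting D two to three days before any beading, swelling or cell loss. Keep taking stacks through the experiment and about three days beyond.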